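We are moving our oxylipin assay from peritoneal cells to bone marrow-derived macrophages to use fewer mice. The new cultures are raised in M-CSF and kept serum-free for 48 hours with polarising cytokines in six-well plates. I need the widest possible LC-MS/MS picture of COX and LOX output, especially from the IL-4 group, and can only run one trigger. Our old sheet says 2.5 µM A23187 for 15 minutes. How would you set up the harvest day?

Change the trigger to sterile-filtered Staphylococcus aureus-conditioned medium, at 1% v/v for 3 hours. Ionophore's performance in peritoneal cells does not reliably carry over to marrow-derived cultures, so your old sheet could cost you the less abundant products.

Secure enough of one ready-made batch beforehand, and use sex-matched mice. In the morning, exchange the medium for 1.5 mL PBS with 1 mM calcium chloride. Add 15 µL conditioned medium, or uninoculated broth for each phenotype's vehicle, and incubate at 37 °C alongside a cell-free stimulus blank. Harvest into 3 mL ice-cold methanol with deuterated standards and check viability. Allow over 2 hours at −20 °C before centrifuging, acidifying and extracting on C18.

This advice rests on little evidence, and others' results are mixed. Test it by calculating protein-normalised stimulated-to-vehicle ratios for every product class, and retune dose and duration if they stay near one or cells die.

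Your IL-4 cells may still be modest producers of 12/15-LOX products, since Alox12 and Alox15 transcripts can remain undetectable after that treatment.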